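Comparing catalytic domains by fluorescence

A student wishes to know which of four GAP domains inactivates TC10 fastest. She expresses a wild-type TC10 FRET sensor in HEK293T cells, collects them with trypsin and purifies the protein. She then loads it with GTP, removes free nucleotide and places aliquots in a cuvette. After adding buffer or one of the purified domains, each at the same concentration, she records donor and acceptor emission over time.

The standard cuvette comparison is appropriate. Harvesting matters when an assay relies on the activity that the sensor had inside the cell, since trypsinizing adherent cells can bring TC10 to baseline and leave no decrease for a GAP to produce. This sensor, however, was loaded with GTP after purification. Its starting state is set by the loading reaction, whatever happened during collection.

Subtract the buffer background from both channels and divide acceptor emission near 527 nm by donor emission near 475 nm at each time point. Plot this ratio against time and measure the initial rate of decline. Subtract the rate in the buffer-only reaction, which accounts for intrinsic hydrolysis and drift, and rank the domains by the remainder. As in any enzyme comparison, hold temperature and sensor concentration constant, start from the same degree of loading, and repeat with independent preparations.

The result describes the isolated domains in solution. Full-length proteins may behave differently, so the ranking should be reported for the constructs actually tested.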